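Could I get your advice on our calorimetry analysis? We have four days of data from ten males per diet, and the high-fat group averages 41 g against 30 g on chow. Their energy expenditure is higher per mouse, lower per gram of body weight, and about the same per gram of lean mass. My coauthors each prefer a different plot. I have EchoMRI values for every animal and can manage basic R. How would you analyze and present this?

I'd analyze energy expenditure per mouse by ANCOVA and make the main figure a scatterplot of expenditure against lean mass, with a fitted line for each diet. Both ratios can mislead because expenditure doesn't scale through zero with mass, and dividing by body weight also penalizes obese mice for carrying less metabolically active fat.

1. Drop the first 24 hours as acclimation, check for leaks and mice that stopped eating, and average the remaining complete days to give one value per mouse in kcal/day.

2. Plot the data and check whether the slopes differ, using lm(EE ~ lean * diet, data = d). If they clearly do, report the diet difference at specified lean masses, since no single adjusted value describes it.

3. Otherwise, fit m <- lm(EE ~ lean + diet, data = d). Get adjusted means with emmeans::emmeans(m, "diet") and the diet effect's interval with confint(m). Include run as a factor if you measured in batches.

4. Add fat mass as a sensitivity analysis, since fat does use some energy. It will be strongly correlated with diet, so expect wider intervals.

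5. Check that lean mass overlaps between groups. If it barely does, the adjustment is an extrapolation, and you should say so. Body weight is the usual covariate without EchoMRI, but your 11 g gap makes it a poor choice.

Alongside the scatterplot, show the hourly trace per mouse with the dark phase shaded, body composition, and the adjusted difference with its 95% confidence interval. Report caloric intake, activity and respiratory exchange ratio too. The free CalR web tool provides a useful cross-check.

You may well find that the high-fat mice spend more energy overall, with no detectable difference after adjustment. With ten per group, that doesn't establish equivalence, because a difference of a few percent could go undetected and still cause obesity over time.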